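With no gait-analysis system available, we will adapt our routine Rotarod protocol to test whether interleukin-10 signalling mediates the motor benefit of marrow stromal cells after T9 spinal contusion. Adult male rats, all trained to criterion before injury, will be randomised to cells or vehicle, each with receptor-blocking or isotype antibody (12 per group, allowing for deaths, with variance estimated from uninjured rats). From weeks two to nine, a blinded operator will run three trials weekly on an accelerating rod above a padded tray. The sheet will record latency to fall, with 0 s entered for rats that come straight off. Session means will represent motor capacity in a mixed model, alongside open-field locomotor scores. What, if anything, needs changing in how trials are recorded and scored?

Let's see what could separate these groups besides motor capacity. Randomisation and blinding cover allocation and operator bias, and pretraining means everyone knew the task. Variance from uninjured rats may be optimistic after contusion, but that affects power rather than how we score a trial.

What about the zeros? A rat that can't support itself on the rod has really failed, so zero is fair, and dropping those trials would flatter the worst group. But "comes straight off" also describes a rat that steps or jumps down. You're offering 24 trials over eight weeks with a soft landing, so there's plenty of opportunity to learn that leaving ends the task. Training before injury doesn't rule out learning that afterwards.

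Would that just add noise? I can't assume so. Jumping takes some motor control, so the better-recovered rats may be the ones able to do it. Blocking interleukin-10 signalling could also alter pain or sickness, and hence willingness to stay on. Either could shrink the cell benefit or mimic its reversal by antibody, which is the very interaction you're testing. And the effect needn't be small, since two 90-second runs and one jump average to 60 seconds.

Could we sort it out later? Open-field scores might reveal a mismatch, but they can't tell us why a particular trial ended, and neither can a mixed model given only session means. The same goes for a rat that clings and rides round, gaining time without stepping. These distinctions have to be captured at the rod.

So I'd keep the schedule and make two changes. First, have the blinded operator record each trial's actual time and its ending, using predefined categories: unable to stand, fall, deliberate dismount, passive rotation or time limit. Second, fix the scoring beforehand. Keep zero for true inability and stop the clock at a fall or first passive rotation, but leave deliberate dismounts out of the means, reporting their frequency by group and checking whether including them changes the conclusion.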